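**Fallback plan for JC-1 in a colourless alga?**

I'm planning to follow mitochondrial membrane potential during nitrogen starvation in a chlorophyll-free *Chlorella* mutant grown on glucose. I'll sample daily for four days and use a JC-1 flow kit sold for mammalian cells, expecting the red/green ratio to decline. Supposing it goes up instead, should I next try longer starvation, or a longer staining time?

**Best answer**

You would be carrying an indirect assay into a very different cell, along with the rule for reading it. What a probe reports depends on its entry, retention and surroundings as well as on its intended target, so the rule may not survive the move. Adjusting conditions until starvation gives the expected decline could manufacture depolarization, while accepting the rise could give you a false story about hyperpolarization.

A relative of your alga, *Prototheca wickerhamii*, offers a warning. There the uncoupler CCCP, which should depolarize, can increase the JC-1 ratio. The evidence is slight and the mechanism unknown, so your mutant may behave perfectly normally.

Find out before changing either time. Stain fed cells, starved cells and a CCCP concentration series in one batch, with unstained samples for background. Look at red and green separately, then express each ratio relative to its vehicle control. If the dye is working conventionally, CCCP should bring that figure well below 1. Repeat this check whenever you alter the staining.

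If CCCP leaves the ratio unchanged or raises it, describe the starvation result as a possible mitochondrial perturbation of unknown direction. Don't flip the scale, since the dye may not be following potential at all. Whichever way the check goes, claim a direction only after a different probe passes an uncoupler control and confirms it.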